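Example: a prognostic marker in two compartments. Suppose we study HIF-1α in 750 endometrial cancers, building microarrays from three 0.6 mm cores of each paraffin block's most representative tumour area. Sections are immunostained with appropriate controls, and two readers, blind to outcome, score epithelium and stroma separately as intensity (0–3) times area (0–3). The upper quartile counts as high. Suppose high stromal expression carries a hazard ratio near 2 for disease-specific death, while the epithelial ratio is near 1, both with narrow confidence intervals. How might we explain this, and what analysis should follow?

The first thing I would weigh is sampling. HIF-1α is often patchy, and three 0.6 mm cores cover only about 0.85 mm², so some patients will be misclassified. But error unrelated to outcome generally pulls a hazard ratio towards 1, so it would not create the stromal association. To explain the contrast, it would have to erase a twofold epithelial effect while sparing the stromal one. That is unlikely when both scores come from the same cores, which were chosen for tumour and usually sample epithelium better than stroma. A modest epithelial effect could be diluted, but little more.

A more substantial question is whether stromal staining marks tumours already known to be aggressive. High-grade, non-endometrioid and deeply invasive cancers often have more necrosis, inflammation and reactive stroma. This could account for a good part of the hazard ratio. The association would still be real, but it might add little to routine pathology.

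Biologically, the two compartments need not agree. Epithelial HIF-1α can be driven by oncogenic signalling, including the PTEN and PI3K changes common in favourable endometrioid tumours, so it need not indicate hypoxia. Stromal expression may better reflect a hypoxic, inflamed environment, with fibroblasts and macrophages supporting angiogenesis and invasion.

I would take the result as a real, compartment-specific prognostic association, without claiming causation. Next, fit a Cox model containing both scores, adjusted for age, stage, grade, histotype and, where available, lymphovascular invasion and molecular class. Test the difference between the two coefficients directly, check proportional hazards, and examine the scores as ordered categories, since their seven possible values make the quartile boundary coarse. Then see whether the stromal score improves prediction and holds at the same cutoff in an independent cohort. Co-staining a subset for fibroblast, macrophage and hypoxia markers would identify the cells behind it.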